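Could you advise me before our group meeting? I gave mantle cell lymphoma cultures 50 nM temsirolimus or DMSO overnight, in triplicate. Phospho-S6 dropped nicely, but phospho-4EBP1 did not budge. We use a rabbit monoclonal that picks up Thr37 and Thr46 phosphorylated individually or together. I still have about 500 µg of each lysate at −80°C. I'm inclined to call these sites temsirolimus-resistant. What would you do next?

Hold off on that call. Your antibody keeps binding when two phosphates become one, so accumulating single form could be covering a loss of double form.

Digest 150 µg per lysate, leaving both sites and the epitope on one peptide. Add identical amounts of heavy standards for each form, pull down with your monoclonal on beads, and run MALDI. Form by form, divide the drug sample's endogenous/standard ratio by DMSO's, then correct for abundance using a separately captured unmodified peptide with its own standard. If the double form falls, those sites responded.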